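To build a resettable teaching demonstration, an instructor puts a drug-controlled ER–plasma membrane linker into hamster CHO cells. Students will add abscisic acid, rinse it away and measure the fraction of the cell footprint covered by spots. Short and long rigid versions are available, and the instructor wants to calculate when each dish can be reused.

Coverage after rinsing comprises a lingering level P and a decaying excess, so A(t) = P + (A_peak − P)exp(−k_off·t). Setting A equal to a near-baseline reuse threshold B gives t = ln[(A_peak − P)/(B − P)]/k_off, provided P < B.

Longer rigid spacers form bigger spots faster, but lower k_off and raise P. Both changes delay reuse, although effective-concentration arguments predict quicker release. Fit each version at matched dose and expression, and favor the short one. If P exceeds B, use fresh dishes unless longer imaging confirms recovery.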